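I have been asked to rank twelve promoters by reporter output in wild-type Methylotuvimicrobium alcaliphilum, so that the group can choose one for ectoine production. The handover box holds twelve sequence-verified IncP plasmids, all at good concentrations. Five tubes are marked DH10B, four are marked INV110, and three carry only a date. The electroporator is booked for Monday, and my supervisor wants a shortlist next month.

Before I can rank anything I need twelve strains, and those labels could decide which ones I get. This recipient should receive DNA grown in Dam⁺ Dcm⁺ E. coli, because DNA lacking Dcm methylation can yield nothing. INV110 supplies neither mark. If I used the box as it stands, I might drop our best promoter simply because its plate was empty.

I will move the four INV110 plasmids and the three of unknown origin into DH10B and purify them again, even if Monday's booking slips. The evidence for the host effect is limited, so I will save one old tube to pulse beside its replacement at equal DNA mass. Each session also gets a known replicating vector from DH10B and a cuvette without DNA.

If the IncP plasmids still establish badly, competition from the native plasmid is my next suspect. Mating them in would leave that competitor in place. I would try a cured recipient for all twelve, although its benefit for electroporation is only inferred. Reporter measurements can start once I have PCR-confirmed clones for every promoter.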